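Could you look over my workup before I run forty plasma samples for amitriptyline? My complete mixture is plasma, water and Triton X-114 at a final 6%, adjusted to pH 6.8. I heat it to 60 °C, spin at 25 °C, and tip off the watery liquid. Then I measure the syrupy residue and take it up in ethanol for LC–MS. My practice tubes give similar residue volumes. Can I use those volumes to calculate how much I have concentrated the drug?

Yes, you can. The residue volume becomes misleading when heavy salting, such as 20–30% ammonium acetate, leaves the surfactant with aqueous liquid both above and beneath it. Tipping then clears only the upper portion, and the lower portion has to come out through a microsyringe. You add no salt, so you should get a single aqueous layer over a surfactant phase resting on the bottom. Your workup suits that arrangement.

I would run the batch this way.

1. Heat and spin as before, noting the two layers as you unload the tubes.
2. Tip off the aqueous liquid and measure the residue, which is your Vs.
3. Calculate theoretical preconcentration as Vsample/Vs, and say whether Vsample refers to the plasma alone or the whole mixture.
4. Add a known volume of ethanol, and allow for that dilution in your final figure.

The volume ratio assumes that all the amitriptyline enters the surfactant. To learn how much really does, compare samples spiked before and after extraction, and give matrix effects their own check.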